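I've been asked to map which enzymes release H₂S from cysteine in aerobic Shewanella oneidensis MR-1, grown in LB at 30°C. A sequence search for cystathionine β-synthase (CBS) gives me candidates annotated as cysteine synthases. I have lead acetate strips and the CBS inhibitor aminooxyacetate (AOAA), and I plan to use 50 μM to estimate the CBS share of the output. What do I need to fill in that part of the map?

I can't get that share by subtracting treated from untreated. Under these very conditions, 50 μM AOAA raises H₂S release. Deleting the cysteine synthase gene cysK raises it too, and restoring the gene reverses that rise.

My strips report production minus consumption and other losses. Cysteine synthases resemble CBS in sequence but normally use up sulfide, so my candidates may belong on the consuming side of the map. AOAA probably blocks consumption by CysK, although increased production could also explain the rise.

I'll grow treated and untreated cultures side by side and compare signal per unit of cell density. The untreated strips must stay well short of saturation, or I won't see an increase. If a rise repeats, I'll accept it and measure wild type, a cysK deletion and the complemented strain together. Higher release from the deletion, reversed by complementation, tells me that cysK limits net release, without identifying AOAA's target.

The map will record what those strains show, and CBS gets no production arrow from inhibitor data alone.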